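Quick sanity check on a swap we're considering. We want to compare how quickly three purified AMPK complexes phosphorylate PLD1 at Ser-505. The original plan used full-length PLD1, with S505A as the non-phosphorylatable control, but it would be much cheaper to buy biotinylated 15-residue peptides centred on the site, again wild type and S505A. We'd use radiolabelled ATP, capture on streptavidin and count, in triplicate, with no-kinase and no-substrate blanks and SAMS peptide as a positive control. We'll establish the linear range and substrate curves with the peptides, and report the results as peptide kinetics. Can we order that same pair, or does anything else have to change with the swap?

A 15-residue peptide centred on Ser-505 keeps seven residues on either side, enough to include the nearby basic and hydrophobic positions that AMPK recognises. It loses the fold and any distant docking contacts of PLD1, so the three complexes could rank differently on the whole protein. That would matter for a claim about full-length PLD1, but the results will be reported as peptide kinetics, with the linear range and substrate curves established afresh.

Scintillation counting treats all incorporated phosphate alike, whichever residue carries it. Any other serine or threonine in the peptide could contribute, and the complexes might differ in how much they use it. The S505A peptide retains those residues, however, so running it with each complex shows how much signal depends on Ser-505. It does the same job as the full-length mutant, with fewer competing sites. Autophosphorylation may also vary among the complexes, but the kinase should mostly wash away, and the no-substrate blanks measure whatever remains.

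Recovery could differ between substrates. On phosphocellulose, binding depends on positive charge, which would make a change of sequence a concern. Streptavidin binds the tag, so wild-type and mutant peptides with the same biotin and linker should be recovered alike, whether phosphorylated or not. That reasoning does not automatically extend to SAMS. It is commonly supplied untagged for phosphocellulose assays, and in that form it would be phosphorylated and then washed away, making active kinase look inactive.

Finally, the three preparations may differ in activation state, so equal protein mass need not mean equal activity. This was equally true with full-length PLD1, and a working SAMS control already provides a reference for distinguishing a generally more active preparation from one that favours the PLD1 sequence.

Nothing here calls for a different mutant or a return to the whole protein. Order the same wild-type and S505A pair and proceed as planned, making sure that the SAMS peptide is also biotinylated.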